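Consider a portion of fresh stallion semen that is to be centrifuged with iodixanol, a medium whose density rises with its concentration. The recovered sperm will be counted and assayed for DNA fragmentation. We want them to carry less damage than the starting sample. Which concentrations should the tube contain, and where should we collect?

Bands form where sperm meet liquid denser than themselves. Expressed as iodixanol concentrations, good sperm mostly match 20–30%, while dead and fragmented sperm mostly match 30–40%. Hence a 40% cushion stops both, whereas 30% sends them largely in opposite directions.

Equal volumes of extended semen and 60% stock give that dividing concentration. Place it above 40% and beneath 20%, using 2 ml per layer, and apply 1,000 × g for 20 minutes. Collect where the rising cells stop, at the 20%/30% boundary, ordinarily expecting just over half the sperm and about a third of the original fragmentation.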